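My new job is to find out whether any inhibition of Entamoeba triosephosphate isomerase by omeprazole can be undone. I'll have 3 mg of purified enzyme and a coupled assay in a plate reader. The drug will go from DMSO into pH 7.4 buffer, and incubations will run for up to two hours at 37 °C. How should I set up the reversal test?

I'd be taking a drug out of the environment that normally activates it. That can change how it attaches, so the standard account of how to detach it may no longer apply. Here the missing environment is stomach acid. If I assumed a disulfide, added DTT midway and compared endpoints, I might call the higher activity recovery when DTT had only prevented further loss.

On the Giardia enzyme, unacidified omeprazole forms reduction-resistant cysteine adducts, probably thioethers at benzimidazole carbon 2. DTT arrests the decline but gives back no activity or thiols. For Entamoeba, that is only a suspicion, which I need to test.

I'll add 5 mM DTT to separate aliquots at roughly 75%, 50% and 20% residual activity and track them beside a reaction without DTT. Only a rise above the level at addition will count as reversal. I'll also count thiols in desalted samples before and after 15 minutes of reduction, and run acid-activated drug at the same final pH. Recovery of both measures would suggest a disulfide, and recovery of thiols alone, lasting structural damage. If neither returns, I'll suspect a resistant adduct here too.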